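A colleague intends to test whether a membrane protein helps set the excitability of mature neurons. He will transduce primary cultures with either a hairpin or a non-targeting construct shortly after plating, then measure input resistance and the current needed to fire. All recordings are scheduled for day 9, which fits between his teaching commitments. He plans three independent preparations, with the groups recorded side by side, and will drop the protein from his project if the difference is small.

The natural first move is to do just what he proposes: pick a convenient day, match the controls for age and replicate. That gives a sound estimate of the effect on day 9. His decision to drop the protein, however, depends on its effect in mature cells, and three preparations recorded at the same early age cannot supply that.

The two can differ considerably. In cultured mouse cerebellar granule neurons, knocking down DPP6 alters resting conductance much more at about two weeks than at 8–10 days, probably because the younger neurons have yet to mature electrically. Age-matched controls can expose an early effect there while giving no indication of its eventual size. Days 14–18 work for that knockdown, but his target and cultures could settle sooner or later. He should find out with a pilot before committing either way.

1. Split one preparation into enough sister cultures for two recording ages, and transduce them all together.
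2. At days 8–10, measure input resistance and the current needed to fire in about ten control and ten knockdown cells.
3. At days 14–18, record about ten more of each, keeping solutions, temperature and stimulus protocol unchanged.
4. For each readout, calculate the difference between knockdown and control at each age. Compare the sizes of those differences, rather than asking only whether each is significant.
5. Compare young controls with older controls. A shift means that the baseline was still moving at the time he meant to record.

The last two steps decide the schedule. If both the differences and the controls are similar across ages, he can run his three preparations on day 9. If the differences grow or the controls shift, he should try days 14–18 for the main experiment, and keep the protein in the project until those recordings are done.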